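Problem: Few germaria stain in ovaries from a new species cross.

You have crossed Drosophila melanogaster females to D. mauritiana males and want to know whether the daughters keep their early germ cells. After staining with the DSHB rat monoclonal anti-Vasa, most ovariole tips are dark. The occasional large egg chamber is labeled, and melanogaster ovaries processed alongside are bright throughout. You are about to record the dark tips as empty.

An antibody reveals a hybrid germ cell only if that cell is currently making a version of the protein that the antibody binds. This monoclonal binds melanogaster Vasa but not simulans Vasa. In daughters of melanogaster mothers and simulans fathers, only the simulans protein has been detectable from the germarium through stage 3, so occupied tips can look vacant. Older chambers and melanogaster controls stain regardless. The evidence for this delay is limited, and your mauritiana cross needs its own test.

Remedy: Find an anti-Vasa that labels germaria in both pure melanogaster and pure mauritiana. Apply it to hybrid ovaries together with the monoclonal, and adjust the exposure on hybrid tips, which may be faint. Of the germaria it labels, the proportion left dark by the monoclonal estimates the monoclonal's miss rate.

Take your occupancy count from the antibody that recognizes both species. Before accepting a tip as empty, check that alpha-spectrin shows no spectrosomes or fusomes, using Traffic jam to identify somatic cells. Until then, record only that the monoclonal gave no signal.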